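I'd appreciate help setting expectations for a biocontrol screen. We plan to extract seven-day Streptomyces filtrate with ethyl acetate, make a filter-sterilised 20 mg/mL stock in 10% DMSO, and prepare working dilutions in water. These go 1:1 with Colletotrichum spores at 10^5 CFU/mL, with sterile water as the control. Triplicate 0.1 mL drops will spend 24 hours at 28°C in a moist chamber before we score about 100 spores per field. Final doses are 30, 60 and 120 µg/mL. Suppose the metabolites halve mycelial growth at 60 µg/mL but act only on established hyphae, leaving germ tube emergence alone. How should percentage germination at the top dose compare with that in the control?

Percentage germination records whether each spore has produced a recognisable germ tube. A spore with a short tube counts the same as one with a long, branching hypha. Metabolites that act only on established hyphae therefore act after the scored event, and an extract with no activity at all would give the same count.

The solvent could produce a difference, because DMSO is present in the treatments but absent from the water control. However, going from 20 mg/mL to 120 µg/mL is a dilution of about 167-fold, leaving 0.06% DMSO at the top dose, and 0.03% and 0.015% at the lower doses. Inhibition of fungal germination generally takes concentrations of roughly a percent or more, over ten times higher. A matched solvent control would be tidy, but DMSO is very unlikely to move this result.

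The 24-hour incubation could also let growth influence scoring. Control hyphae may overlap and obscure spores, while treated ones stay shorter. To create false inhibition, though, the extract would have to hold tubes below the scoring threshold, usually half to one spore length. Growth that slows only once hyphae are established will already have passed that point. The final density of 5 × 10^4 spores per mL, or about 5,000 per drop, should generally remain readable, although reaching 100 spores may take adjacent fields.

Germination at 120 µg/mL should therefore be essentially the same as in the water control, with no dose trend across 30, 60 and 120 µg/mL. The absolute percentage will depend on how well this isolate germinates in water. Treated germlings may have shorter hyphae if they develop far enough within 24 hours to become sensitive. A flat germination result is fully compatible with halved mycelial growth at 60 µg/mL, so hyphal length or colony growth is the measurement that would reveal this activity.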